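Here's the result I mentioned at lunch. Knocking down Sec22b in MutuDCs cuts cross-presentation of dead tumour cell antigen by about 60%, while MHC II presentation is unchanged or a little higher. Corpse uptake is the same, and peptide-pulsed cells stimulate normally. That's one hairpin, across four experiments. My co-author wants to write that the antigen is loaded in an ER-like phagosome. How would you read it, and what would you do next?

I'd read it as a selective cross-presentation defect in cells carrying this hairpin, with nothing yet showing where loading happens. Your controls argue against poor uptake or generally unfit cells. However, Sec22b depletion could also reduce antigen export to the cytosol, speed up phagosomal degradation or disturb MHC I traffic. In bone marrow-derived DCs, knockdown can also deplete IRAP storage endosomes, which trim peptides and slow phagosome maturation. The slightly higher MHC II response would fit faster degradation, though it's only a hint.

First, I'd establish that Sec22b is responsible, because four experiments with one hairpin repeat any off-target effect four times. That is a live concern here, since a Sec22b hairpin can impair cross-presentation independently of its target. Rescue with hairpin-resistant Sec22b near endogenous levels, and add a second hairpin or a CRISPR knockout pool. If rescue fails despite good expression, try the hairpin in knockout cells, where any further drop is off target.

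Alongside that, titrate peptide from about 1 pM to 10 nM, since saturating doses hide MHC I defects, and stain surface MHC I. Also deliver antigen directly to the cytosol by electroporation or expression. Normal presentation would put the defect upstream of the shared class I machinery. Use MHC-mismatched or beta-2-microglobulin-deficient tumour cells to exclude transfer of ready-made complexes.

If the phenotype holds, measure phagosomal antigen degradation over about four hours, then cytosolic export with the beta-lactamase assay. Restoration of presentation by partial protease inhibition would favour excess degradation. Image IRAP and syntaxin 6 against residual Sec22b per cell too, since the endosome loss may not apply to MutuDCs. If both are normal, set it aside. If they fall, it could contribute independently of ER delivery. To claim loading in phagosomes, you'd need TAP-dependent peptide import and newly formed complexes there, ideally in isolated organelles. ER markers alone won't show that.

For now, I'd offer your co-author: "An shRNA targeting Sec22b reduced cross-presentation of dead-cell antigen by about 60% without impairing uptake or MHC II presentation." The ER-like phagosome can go in the discussion as one possible model.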